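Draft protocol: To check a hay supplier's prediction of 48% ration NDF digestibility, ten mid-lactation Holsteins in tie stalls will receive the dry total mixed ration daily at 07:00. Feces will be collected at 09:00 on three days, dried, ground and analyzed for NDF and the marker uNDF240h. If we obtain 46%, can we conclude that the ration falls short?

Comments: A whole-day figure is being judged from one recurring hour. Anything that cycles daily will then be off in the same direction at each visit, however well the replicates agree.

Fecal marker cycles, probably because digesta move unevenly, and calculated digestibility follows it. On this regimen both tend to be lowest 0–4 hours after feeding and near their highest at 12. Your two-hour samples could read roughly one to three points low, so you might blame the supplier wrongly. Revise as follows.

1. Collect at 15:00, eight hours after feeding, on all three days, to better approximate the daily mean.
2. Alternatively, collect at 19:00 and at the next 07:00 delivery, and average the pair.
3. Report any 09:00 result as probably low, without adding a correction.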